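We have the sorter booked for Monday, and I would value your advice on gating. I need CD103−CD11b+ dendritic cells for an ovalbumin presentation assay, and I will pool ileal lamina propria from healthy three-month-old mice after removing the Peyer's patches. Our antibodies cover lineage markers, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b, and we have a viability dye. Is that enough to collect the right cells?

Yes, your panel is enough. Extra markers become necessary in colon, where the usual gate contains CD64-negative macrophages and CD14+ DCs that must be resolved with CD14 and CD26 together. You are using resting ileum, and those two populations are essentially missing from the small intestine, so standard gating applies. Start with live, lineage-negative CD45+MHCII+ singlets, remove Ly6C+ and CD64+ cells, and select CD11c+CD24+ cells. Collect the whole CD103−CD11b+ population, rerun a small aliquot to confirm purity, and go ahead with your presentation assay.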